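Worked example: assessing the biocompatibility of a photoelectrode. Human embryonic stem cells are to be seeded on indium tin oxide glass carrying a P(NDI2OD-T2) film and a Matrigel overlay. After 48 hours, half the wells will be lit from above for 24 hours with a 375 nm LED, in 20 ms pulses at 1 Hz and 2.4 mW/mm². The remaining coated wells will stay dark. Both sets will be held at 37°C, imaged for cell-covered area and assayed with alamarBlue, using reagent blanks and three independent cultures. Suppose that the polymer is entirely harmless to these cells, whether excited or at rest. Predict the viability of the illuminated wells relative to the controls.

Let's take the polymer as harmless and ask what else the lit wells receive. At 375 nm we are using UVA, and because it comes from above, it crosses the medium and cells before reaching the film. The polymer cannot shield them.

Now we add up the dose. The peak irradiance is 240 mW/cm², and 20 ms each second gives a 2% duty cycle, so the average is 4.8 mW/cm². Over 86,400 seconds, that comes to about 415 J/cm². As a rough guide, tens of J/cm² of UVA can damage or kill cultured mammalian cells. Spreading the dose over a day allows some repair, but we are around an order of magnitude above that range, and human embryonic stem cells readily undergo apoptosis after oxidative or DNA damage.

The medium is also active here. Its riboflavin absorbs strongly near 375 nm and, with tryptophan, tyrosine and any HEPES, generates hydrogen peroxide and other toxic products that persist between pulses. Flavins inside the cells act as photosensitisers too. The dark wells experience none of this.

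Could heating matter? An average of about 5 mW/cm² should warm thermostatted wells by only roughly a degree or less, so it is a minor concern beside the photochemistry. With alamarBlue added afterwards in fresh medium, we also have little reason to expect an optical artefact.

We should predict substantially lower viability in the illuminated wells, with reduced covered area and alamarBlue signal, and quite possibly near-complete cell loss, even though the polymer is harmless. To assess the polymer, we need lit and dark Matrigel-coated ITO wells without it. We should also switch to its red absorption band, around 660 to 700 nm, or greatly reduce the dose, so that those controls survive well enough to reveal any added toxicity.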